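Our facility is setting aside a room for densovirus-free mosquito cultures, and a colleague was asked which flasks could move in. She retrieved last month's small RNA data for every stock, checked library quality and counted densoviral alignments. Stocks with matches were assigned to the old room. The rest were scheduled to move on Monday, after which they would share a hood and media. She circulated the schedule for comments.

Sorting cultures by viral read count is the customary shortcut, but it passes any infected stock that makes no viral small RNAs. Densovirus can persist that way in healthy-looking cells with excellent libraries. How commonly this happens is not established, but a single such flask could contaminate the new room.

The move should wait, with every candidate marked undetermined until it has had its own RT-PCR. For each one, convert total RNA to cDNA with random primers, then amplify two separate densoviral targets and a ribosomal protein transcript. Include a positive template and a blank. Run DNase-digested and RNase-digested portions beside undigested RNA. A band that persists after DNase and disappears without reverse transcriptase reflects transcription, while a band that persists after RNase reflects DNA. Follow up discordant targets or suspected integration with other viral regions.

Admit only stocks that are negative for both targets with all controls behaving. Confirmed positives stay behind regardless of their read counts, which should be filed separately as a description of the host response.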